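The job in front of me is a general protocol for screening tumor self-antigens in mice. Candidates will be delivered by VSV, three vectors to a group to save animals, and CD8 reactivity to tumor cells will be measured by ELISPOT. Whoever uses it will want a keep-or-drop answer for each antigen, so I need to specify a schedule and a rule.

The customary schedule takes spleens about ten days after the last dose, and that can be too soon. It borrows antiviral timing for a response that can need weeks to develop. With the dose split three ways, an immunogenic antigen can give only background then, yet be detectable on day 30.

My protocol should set the deciding harvest near day 30, start treatment early enough for controls to get there, and require deaths to be recorded. Vectors get equal doses, and an irrelevant-antigen control matches the total. After a 48-hour IFNγ assay, users will subtract unstimulated spots, scale to a million CD8 cells, and keep whatever exceeds same-day controls.

The late rise is known for Lcn2 in VSV-IFNβ, in C57BL/6 mice tested against liver tumor cells. For other vectors or models, I will ask users first to compare peptide and tumor-cell responses on days 10 and 30, giving one candidate alone at its pooled dose beside a matched control.

My default rule will be to decide around day 30 and drop nothing without an individual full-dose retest.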